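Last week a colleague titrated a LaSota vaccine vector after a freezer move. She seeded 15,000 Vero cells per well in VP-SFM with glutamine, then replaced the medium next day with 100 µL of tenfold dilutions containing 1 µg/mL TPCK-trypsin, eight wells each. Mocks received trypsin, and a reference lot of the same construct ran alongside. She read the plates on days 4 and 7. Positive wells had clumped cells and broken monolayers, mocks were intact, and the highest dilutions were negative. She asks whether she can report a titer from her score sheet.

Visual scoring underestimates a LaSota titer when infection leaves too little to see. That can happen with vaccine constructs on HEK293 or DF-1 cells, particularly when the cells were approved using only a GFP reporter. Here the cells were Vero in VP-SFM, and the vaccine itself caused plain damage against intact mocks. The concern does not apply, and she can work up her scores in the ordinary way.

1. Take the day 7 calls, and divide the number of positive wells at each dilution by eight.
2. Find the last dilution at which all eight wells were positive. The log10 of its reciprocal is x.
3. Add the positive fractions from that dilution through the end of the series, including the 1 for that dilution itself. This sum is S. Her series ends in negative wells, so it covers the endpoint.
4. Set d to 1 for tenfold steps and V to 0.1 mL for the inoculum.
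5. Calculate log10(TCID50/mL) = x + d(S − 0.5) − log10(V). As an arithmetic example, if the last fully positive dilution were one in a million, followed by four positive wells and then none, x would be 6 and S would be 1.5. The result would be 8.0, or 100 million TCID50/mL.
6. Repeat the calculation for the reference lot and compare it with its usual range. Replicate plates commonly vary by about a third, so a difference of that size is no reason to blame the freezer move.
7. Report the titer with the cell line, medium and reading day. Describe it as infectious titer, since cell damage does not measure antigen expression.

Her procedure is sound. She needs no second cell line or additional readout before reporting the number.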